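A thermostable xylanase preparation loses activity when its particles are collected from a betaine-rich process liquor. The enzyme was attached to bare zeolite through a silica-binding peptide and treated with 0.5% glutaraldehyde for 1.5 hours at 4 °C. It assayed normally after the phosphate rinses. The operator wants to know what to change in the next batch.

Suspect leaching from too little crosslinking. Zeolite lacks amines, so the enzymes must be linked to each other, and a mild, cold treatment can leave about half removable. Repeat the same incubation at 10% glutaraldehyde, mixing 40 µL of 25% stock with 60 µL of buffer per 5 mg of zeolite. Wash, then extract three times for five minutes with 1 M betaine, pH 6, beside an uncrosslinked control. Only the control should release activity. Assay the particles too, since this dose is supported for few enzymes and could harm yours.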